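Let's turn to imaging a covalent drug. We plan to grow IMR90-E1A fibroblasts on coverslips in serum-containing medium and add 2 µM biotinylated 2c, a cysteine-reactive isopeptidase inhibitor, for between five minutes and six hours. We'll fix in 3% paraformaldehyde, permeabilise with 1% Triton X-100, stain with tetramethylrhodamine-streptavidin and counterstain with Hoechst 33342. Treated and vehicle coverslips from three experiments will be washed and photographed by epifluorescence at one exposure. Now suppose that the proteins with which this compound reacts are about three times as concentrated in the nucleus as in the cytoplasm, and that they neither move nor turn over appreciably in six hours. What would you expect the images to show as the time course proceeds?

I first ask whether the signal would really be bound probe. Endogenous biotin, mostly mitochondrial, and streptavidin sticking should be similar on vehicle coverslips, so they cannot readily explain an increase with treatment. Vehicle does not control for retained unreacted probe, but that has no free amine for efficient fixation, and 1% Triton and washing should remove most of it.

Then I consider what fails to cancel between compartments. Epifluorescence collects light through the cell's depth, and a fibroblast is thicker at its nucleus than at its edges. That could appreciably exaggerate the nuclear contrast, while cytoplasmic background would reduce it, and any late drug-induced rounding would change the geometry again. These affect the measured ratio but are unlikely to reverse a threefold enrichment.

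I expect faint staining at five minutes, then progressively brighter cells as adducts accumulate, levelling off as targets fill or available probe runs down. Once the signal clears background, nuclei, identified by Hoechst, should be brighter than cytoplasm and stay so, with both rising roughly in proportion, though not necessarily at exactly three to one. Vehicle cells should remain dim. Increasingly obvious nuclei would reflect labelling of stationary targets and would not imply translocation.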